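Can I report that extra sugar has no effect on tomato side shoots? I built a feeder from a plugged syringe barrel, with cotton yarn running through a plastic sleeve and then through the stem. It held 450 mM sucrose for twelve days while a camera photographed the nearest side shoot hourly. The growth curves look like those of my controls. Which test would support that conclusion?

Reporting "no effect" would treat the sugar in your syringe as sugar the plant received. At 300 mM or more, it can crystallize along cotton, even inside a sleeve, and no statistical test recovers the delivered dose.

Repeat at 450 mM without yarn. Strip the adjacent leaf to its two lowest leaflets, cut its central stalk (the rachis), and dip the end straight into a tube of solution. Keep it submerged, removing another 0.5 cm after a week. This technique comes from rose, so first confirm uptake in tomato by weighing tubes against an evaporation blank.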